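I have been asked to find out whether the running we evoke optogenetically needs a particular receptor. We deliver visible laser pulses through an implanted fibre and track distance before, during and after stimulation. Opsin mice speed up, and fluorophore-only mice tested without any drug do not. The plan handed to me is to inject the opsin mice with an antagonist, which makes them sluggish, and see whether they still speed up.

Suppose they do. I could not yet credit the opsin, because a drug can change how an animal responds to light delivery itself. Mice that ignore flashes when alert may move during them when drugged, making a blocked effect look intact. Neither our drug-free controls nor the light-off periods would reveal that.

So the fluorophore-only mice need the antagonist too. I will give both groups drug and vehicle, counterbalanced with a washout, matching light power and previous exposure.

For each session, Δ is light-on minus baseline distance per minute. Percentages would exaggerate rises from a suppressed baseline. I will first compare the controls' Δ between treatments, then calculate S = mean Δ(opsin) − mean Δ(control) within each treatment, with confidence intervals. S(drug) − S(vehicle) tests attenuation, and pilot variability in that contrast will set my group sizes.

I can say the effect survives only if S(drug) is reliably positive. If both groups rise and the interval is wide, the question stays open. Evidence for this artefact is narrow, so my drugged controls must tell me its size here.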